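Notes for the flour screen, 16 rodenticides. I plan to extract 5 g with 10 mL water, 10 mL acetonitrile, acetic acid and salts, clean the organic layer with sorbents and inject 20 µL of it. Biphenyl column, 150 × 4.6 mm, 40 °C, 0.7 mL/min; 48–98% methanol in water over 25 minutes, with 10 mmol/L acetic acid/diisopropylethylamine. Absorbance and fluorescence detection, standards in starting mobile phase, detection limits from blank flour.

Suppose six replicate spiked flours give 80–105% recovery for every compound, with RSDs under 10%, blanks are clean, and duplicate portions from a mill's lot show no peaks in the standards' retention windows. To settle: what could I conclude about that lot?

The extracts go on in acetonitrile, which is a stronger solvent than the 48% methanol used for the standards and the start of the gradient. A strong plug can broaden or shift early peaks, so could it move a real residue out of its window or flatten it below detection?

The column holds roughly 1.5 mL of liquid, so 20 µL is only a little over 1% of that volume and passes through in about two minutes. It will not leave the column out of equilibrium, and any distortion should be modest and confined to the earliest compounds. More directly, the spiked flours are injected in the same solvent as the mill samples and measured against the mobile-phase standards. If the mismatch were losing peaks or making them erratic, I would not get 80–105% recovery with RSDs under 10% for all 16. The detection limits also come from flour extracts. There is no reason to add a solvent exchange.

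The negative result therefore stands. The spikes show that the method recovers and detects each compound in flour, the clean blanks show that the retention windows are free of interference, and the two portions agree. Even at the lowest recovery, about four fifths of a residue would reach the final extract, so an amount comfortably above the detection limit would have given a peak.

I can conclude that none of the 16 rodenticides was detectable in the flour sampled from this lot, and that it passes the screen, with the result applying to the lot as far as the sample represents it. I will report each compound as "not detected", alongside its detection limit in µg/kg of flour, and include the spike level, recoveries and RSDs. With no suspect peaks, there is nothing to send for confirmation.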